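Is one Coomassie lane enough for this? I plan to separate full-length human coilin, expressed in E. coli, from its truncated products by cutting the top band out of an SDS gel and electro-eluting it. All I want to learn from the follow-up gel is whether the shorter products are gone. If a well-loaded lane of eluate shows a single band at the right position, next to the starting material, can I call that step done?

Yes. A single band misleads people when they take it to mean that coilin is free of nucleic acid. Bacterial RNA stays with the protein through electro-elution and weakens its DNA binding, which matters when someone is interpreting a poor gel shift. Your question is only about which protein species are present, and Coomassie shows exactly that, so you have no need for RNase. Run the two lanes as planned. If the lower bands appear in the starting material and are missing from the eluate, mark the step as done.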